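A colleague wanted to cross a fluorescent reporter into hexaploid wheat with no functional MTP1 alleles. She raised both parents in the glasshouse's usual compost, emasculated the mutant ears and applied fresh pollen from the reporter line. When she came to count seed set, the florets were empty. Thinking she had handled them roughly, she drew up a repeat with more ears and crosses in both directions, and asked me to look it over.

Empty florets arise in this genotype when zinc that the stem nodes would normally retain reaches the flowers. Ordinary compost supplies enough to roughly triple floral zinc and disable both sexes. Gentler handling, good donor pollen and reversing the cross cannot repair that. Even soil with half the zinc leaves normal-looking plants unable to set selfed seed.

I recommended starting again with the mutant parent on very little zinc.

1. Genotype new seedlings early. If their parent has one functional allele, screen at least 30 seeds per knockout wanted, because only a few percent may qualify. Keep plants with one working allele in compost as fertile reserves.
2. Wash the experimental seedlings' roots completely clean, since clinging compost brings zinc with it.
3. Plant knockouts and wild-type siblings in sand and perlite, mixed 1:1 by volume.
4. Make a feed with just 0.005 µM ZnSO₄. Add 5 mM KNO₃, 2 mM NaNO₃, 1.5 mM Ca(NO₃)₂, 1 mM MgSO₄, 0.5 mM KH₂PO₄, 25 µM FeEDTA, 5 µM KCl, 1 µM H₃BO₃, 0.6 µM MnCl₂, 0.2 µM CuCl₂ and 0.1 µM Na₂MoO₄, buffered with 2.5 mM MES at pH 5.8. Apply it three times a week through to maturity.
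5. Test pollen with iodine shortly before anthesis, looking for black, starch-filled grains. Starchless pollen and anthers of 2–2.5 mm, rather than about 4 mm, point to continuing toxicity. Alexander stain alone is unreliable because partly filled dead pollen also goes red.
6. Should fertility stay poor, assay anther zinc before adjusting anything. Normal plants in compost carry roughly 80–95 mg/kg, while sterile knockouts carry over 230 mg/kg.

Support for this regime comes from a few chemically induced mutants in a single cultivar. I suggested that she bag some knockout ears to self and compare their seed set with the siblings'. That will confirm the rescue in her material independently of her crossing technique.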